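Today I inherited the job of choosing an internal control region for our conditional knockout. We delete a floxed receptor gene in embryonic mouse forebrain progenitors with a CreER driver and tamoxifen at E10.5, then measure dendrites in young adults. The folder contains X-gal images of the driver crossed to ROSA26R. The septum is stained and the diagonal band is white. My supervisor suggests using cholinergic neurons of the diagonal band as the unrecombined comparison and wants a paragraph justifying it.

That choice depends entirely on white meaning that no descendants live there. I only know that no reporter was detected.

I should examine recombination first, since ROSA26R can label most adult forebrain neurons given a suitable driver. Did the mapping animals get the same dose as the knockouts? Is CreER active before these cholinergic neurons are born? I will look for a leftover neomycin cassette, which can weaken labeling and should be removed. I will also compare pulses at E9.5, E10.5 and E11.5, allowing roughly 12 to 48 hours for each to mark cells. If a day's shift fills the region, it is a precarious control.

Next comes the reporter. There is qualitative evidence that ROSA26R misses some Fgf8-CreER and Fgf17-CreER descendants even before birth, and nobody knows why. Labs get different results, so I need to check our line. Good general coverage does not validate cholinergic cells.

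I will breed the driver separately to ROSA26R and Tau-lox-STOP-lox-mGFP-IRES-nLacZ, retaining the former because Tau will not show progenitors. I will match dosing and section levels at E18.5. Diagonal band label appearing only with Tau would suggest that our old map gave a false negative.

Then I will co-stain six-week-old Tau brains for ChAT and other subtype markers. Double positives over all reporter positives tells me what the lineage consists of. Double positives over all ChAT positives tells me how much of my proposed control is labeled, which matters more here. A thin scattering could cover much of a small population. The best-labeled subtype will give me a rough floor for recombination efficiency. Any odd label gets a no-tamoxifen control and a Cre in situ.

For now my paragraph will say only that this driver, pulse and reporter revealed no contribution. Since floxed loci recombine differently, I also need to assay the receptor allele before calling those neurons intact.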